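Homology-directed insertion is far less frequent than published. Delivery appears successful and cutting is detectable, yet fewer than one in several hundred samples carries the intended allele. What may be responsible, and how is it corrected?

My best bet is that cutting is too weak or too far from the insertion site, since detectable cutting can mean only a few percent of alleles. Sequence an amplicon from the treated pool, with primers outside the homology arms, and run a published guide and donor alongside. If that control works, your design or locus is at fault.

If indels are scarce, compare three or four guides, aiming for over 50% editing within about 10 bp of the insertion. Check too that insertion destroys the target, and add silent PAM or seed changes if it doesn't, because correct alleles get recut.

Plentiful indels without insertions point to the donor, which may arrive poorly even when the nuclease gets in. Titrate it and match the arms to your own strain. In animal cells, use single-stranded donors with 30 to 60 base arms for small inserts, or plasmids with 500 to 1,000 bp arms for large ones.

If the control also gives only indels, end joining is probably dominating. Use actively dividing cells and, in mammalian culture, try a DNA-PK inhibitor for 24 hours, checking clones for large deletions. Insertions that appear early and then vanish suggest a harmful allele, so move the insert.

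Failing that, enrich with a selectable marker or try prime editing for short inserts. In plants, your rate can be entirely normal.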